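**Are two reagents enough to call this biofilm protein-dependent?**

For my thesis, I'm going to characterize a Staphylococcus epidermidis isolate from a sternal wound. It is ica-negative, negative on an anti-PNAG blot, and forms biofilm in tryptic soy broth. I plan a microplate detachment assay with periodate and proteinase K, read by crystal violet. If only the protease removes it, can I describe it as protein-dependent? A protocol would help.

Yes, you can.

That pattern is misleading when an isolate makes PNAG and its biofilm survives periodate despite depending on the polymer. A matrix of PNAG plus protein then appears to be protein alone. This happens with some clinical S. epidermidis, although reports conflict between labs, so people with PNAG producers should check periodate against dispersin B. Your isolate lacks the synthesis genes and is blot-negative. There is no PNAG to overlook, and you don't need that enzyme.

1. Grow the biofilms in tryptic soy broth, allowing replicate wells for both treatments and both buffers. Include sterile broth blanks, and use ATCC 35984 to show that the periodate is active.

2. Remove the medium and wash gently, handling all wells alike.

3. To one group, add proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5. Put the same buffer without enzyme in its control wells.

4. To another, add 10 mM sodium metaperiodate in 50 mM sodium acetate, pH 4.5. Its controls get acetate alone.

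5. Leave the plate at 37°C for two hours.

6. Rinse, stain with crystal violet, wash away the excess, dissolve the bound dye and read the absorbance.

7. Make sure that the buffer wells read well above the blanks. Subtract the blanks, then calculate the fraction removed as one minus the ratio of treated to matching buffer absorbance.

8. Accept an effect when it is larger than the variation between your replicates.

In the thesis, "protein-dependent" is better wording than "made only of protein", since polysaccharides other than PNAG may contribute. Run the assay as you planned, and if proteinase K removes the biofilm, report it as protein-dependent.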